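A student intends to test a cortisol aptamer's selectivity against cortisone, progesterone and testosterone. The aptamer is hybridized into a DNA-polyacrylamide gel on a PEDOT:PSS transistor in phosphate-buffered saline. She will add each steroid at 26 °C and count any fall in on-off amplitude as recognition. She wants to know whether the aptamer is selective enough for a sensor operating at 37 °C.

**1. Why might her scoring give the wrong answer?**

It assumes that binding always gives a fall. With a cortisol aptamer in this gel, the amplitude can fall around 20 °C, show no significant change at 25 to 30 °C, and rise around 35 °C, even though binding in solution persists through the silent range. She could therefore miss cortisol itself at 26 °C, or expect the wrong direction at 37 °C. Only two sequences are known to reverse, and only one to show all three behaviors, so hers has to be measured.

**2. What should she do?**

First, she should test cortisol at about 21, 25 and 35 °C and at 37 °C. She needs one near-saturating dose, well above the solution dissociation constant, because immobilization can weaken apparent affinity.

Second, she should record amplitude after dosing minus amplitude before, beside vehicle-only and nonspecific DNA controls. Each temperature should give a repeatable result with flat controls. Controls that flip suggest an artifact. Between device batches, she should compare signs rather than amplitudes.

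Third, she should put the other steroids through the same series. Reversal hasn't been demonstrated for them, and the series will show whether it occurs.

Fourth, wherever she needs an apparent affinity, she should titrate separately at that responsive temperature.

**3. How should she interpret a flat trace and reach a verdict?**

A flat trace alone doesn't show a lack of binding. She should run isothermal titration calorimetry at the same temperature, looking for a curve clearly distinct from the dilution control. This uses much more sample and describes only the free aptamer. She should call the sensor selective if, at 37 °C, cortisol gives a clear response and the other steroids give little in either direction at relevant concentrations.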